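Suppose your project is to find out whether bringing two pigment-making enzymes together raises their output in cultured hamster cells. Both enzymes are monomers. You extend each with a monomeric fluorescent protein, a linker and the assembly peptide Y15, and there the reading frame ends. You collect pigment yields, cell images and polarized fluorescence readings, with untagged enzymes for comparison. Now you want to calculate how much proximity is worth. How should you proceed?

A yield comparison measures the benefit of clustering only if the tag assembles, and Y15 can do that poorly when nothing follows it. Dividing tagged yield by untagged yield could simply compare two sets of free enzymes.

So rebuild each fusion with Y15 and a short glycine linker in front, or put an HA epitope after the tag. Nobody knows why that tail helps, and the rule may not hold for every cargo. Run both versions beside your original at equal expression.

Don't judge them by spots. Spots seem to depend on the cargo's own oligomerization, which your monomers lack. Instead, express each fusion alone, subtract untransfected background from the parallel and perpendicular channels, and compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. If this anisotropy falls well below that of untagged and proline-disrupted controls, you probably have clusters, however smooth the cell looks.

Then confirm that the two enzymes co-precipitate. Once they do, measure the pigment again and take your ratio.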